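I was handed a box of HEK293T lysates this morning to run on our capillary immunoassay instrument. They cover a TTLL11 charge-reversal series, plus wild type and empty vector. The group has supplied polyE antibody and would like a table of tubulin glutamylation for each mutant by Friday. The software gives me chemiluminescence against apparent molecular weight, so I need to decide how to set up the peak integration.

Normally I would integrate everything near tubulin's size, but that would include another TTLL11 product. On gels of these cells, an unidentified polyE-reactive protein sits between α and β and stays modified when the enzyme binds microtubules poorly. It will be in my capillaries too, propping up weak mutants. The empty-vector trace cannot cancel something TTLL11 makes.

I therefore need α and β antibody traces to fix the subunit positions, without trusting peak order. I'll also request I594W lysate, which should lose the tubulin peaks and retain the extra one. That behaviour is known only from qualitative blots, and migration may differ in a capillary.

If the extra peak resolves, I'll integrate β alone at a linear load and divide by total tubulin to obtain R. After checking that enzyme levels match, I'll tabulate (R_mutant − R_empty)/(R_wild-type − R_empty), giving the extra peak its own column.

If I get one merged hump, I'll move to a 10% slab gel at pH 9, with 74:1 acrylamide:bis and tubulin-separating SDS, and identify β there by antibody.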